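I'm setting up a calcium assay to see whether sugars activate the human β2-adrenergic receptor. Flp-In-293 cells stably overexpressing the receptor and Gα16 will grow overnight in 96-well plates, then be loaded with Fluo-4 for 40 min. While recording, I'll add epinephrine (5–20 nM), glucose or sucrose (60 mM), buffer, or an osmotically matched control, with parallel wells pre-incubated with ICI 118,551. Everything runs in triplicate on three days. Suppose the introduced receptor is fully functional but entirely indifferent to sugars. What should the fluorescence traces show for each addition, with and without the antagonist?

A cell in this assay spends 40 minutes taking up and de-esterifying dye, then sits in assay buffer until an addition arrives. In ordinary calcium-containing buffer it should retain its calcium stores, and its receptors have met no agonist that would desensitize them. When epinephrine binds, Gα16 links the receptor to phospholipase C, and IP3 releases stored calcium within seconds. With the receptor overexpressed, 5 to 20 nM should be sufficient.

The host's own adrenergic receptors could contribute, since 293 cells carry some β2 receptor that can also use Gα16. To mislead, they would have to rival the overexpressed population at low nanomolar epinephrine, which is unlikely given their low abundance. Their contribution would also be largely the same receptor giving the same response, and would not create a sugar signal.

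On receiving 60 mM sugar, the cell experiences roughly a 20% rise in osmolarity and shrinks somewhat. Shrinkage and the shear of pipetting can shift fluorescence or provoke a small calcium blip. The osmotic and buffer controls experience these same disturbances. Glucose also enters the cell and is metabolized, so its trace may drift slightly differently from sucrose, but this is unlikely to resemble a sharp receptor transient or to depend on the antagonist.

Epinephrine should therefore give a prompt, concentration-dependent rise, peaking within roughly 10 to 30 seconds and decaying over a minute or two. An adequate concentration of ICI 118,551, such as 100 nM, should reduce it to about the buffer trace. Buffer should remain flat apart from an addition artefact. Glucose and sucrose should track the osmotic control, staying flat or showing a small deflection, and all of these should look essentially the same with and without antagonist.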